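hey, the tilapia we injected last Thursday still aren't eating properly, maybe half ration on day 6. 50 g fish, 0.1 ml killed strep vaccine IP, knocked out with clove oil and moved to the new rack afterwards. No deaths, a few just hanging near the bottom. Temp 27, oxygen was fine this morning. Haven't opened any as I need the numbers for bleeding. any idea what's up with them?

My best bet is the water in the new rack, especially ammonia or nitrite from an immature biofilter. Tilapia at 27 °C usually eat normally within two or three days of injection, so day 6 is too long to blame on clove oil or an ordinary vaccine response.

Test ammonia, nitrite and pH today, plus chlorine if you're on mains water, and recheck oxygen after feeding. If total ammonia nitrogen is above about 1 mg/L or nitrite nitrogen above 0.5 mg/L, skip a day's feed, change 30 to 50% daily with dechlorinated water at the same temperature, and bring over mature filter media from a healthy system. Plain salt at 1 to 2 g/L protects against nitrite. Any uninjected fish on the rack are a handy check, because if they're off their feed too, it's probably the system.

If the water's fine, I'd next suspect injection injury or infection, from a nicked gut, contamination or incompletely killed vaccine. Look at the bottom sitters for red injection sites, swollen bellies, darkening, popeye or odd swimming. If it's homemade vaccine, plate some on blood agar at 28 to 30 °C for 48 to 72 hours, with a broth enrichment alongside. Nothing should grow.

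Otherwise, watch a feed from a distance for bullying or excessive current, and try covering part of each tank. If the vaccine has an oil adjuvant, that alone can dent appetite for a week or two, but they should be steadily improving. Meanwhile, feed only what they clear in five minutes and siphon out leftovers.

If you see signs of infection, lose a fish or get no improvement within 48 hours, call your vet and euthanize the worst one or two for necropsy and brain and kidney culture before any antibiotics. You can bleed them first, and sick fish would give you questionable titers anyway. Hold off bleeding the rest until they're eating properly.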